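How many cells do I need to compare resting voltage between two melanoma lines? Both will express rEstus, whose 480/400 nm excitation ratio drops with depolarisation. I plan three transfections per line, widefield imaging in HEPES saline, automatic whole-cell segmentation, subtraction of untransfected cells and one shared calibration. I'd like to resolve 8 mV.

Best answer: Your sample size depends on what those outlines collect, since you are treating all their light as a report from the surface. When something else adds to a total and is missing from the blank, replication just makes the wrong number more precise. Chemists meet this with Prussian Blue nanoparticles: transfer from water to neutral buffer reversibly lowers their absorbance, and a water reference counts that drop as decomposition every time.

Your extra contributor could be internal sensor. In HEK293T cells it can shine at 400 nm while hiding at 480 nm, probably owing to acidity, and untransfected cells can't correct for it. If one melanoma line has more, it will look depolarised. A 10% excess at 400 nm can be worth roughly 9 mV, your entire effect.

That is only a suspicion for your lines, so inspect both channels in a pilot. Select a thin peripheral band at 480 nm, drop sections touching 400 nm spots, and measure those same pixels at both wavelengths. Calibrate with that rule, and narrow the band if including more interior lowers the ratio. Then calculate your sample size from the scatter of these membrane-only values among cells and transfections.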